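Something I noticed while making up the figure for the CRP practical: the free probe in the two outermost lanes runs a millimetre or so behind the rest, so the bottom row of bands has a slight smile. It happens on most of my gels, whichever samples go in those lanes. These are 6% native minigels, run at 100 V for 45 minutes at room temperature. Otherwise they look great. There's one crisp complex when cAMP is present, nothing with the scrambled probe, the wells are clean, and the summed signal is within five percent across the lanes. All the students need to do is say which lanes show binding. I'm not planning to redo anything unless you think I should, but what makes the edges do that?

That's ordinary smiling, most likely from a small temperature difference across the gel. The current warms the gel, and the edges lose heat more easily than the middle. DNA moves a little more slowly where it's cooler, so the outer lanes lag. Slight distortion of the electric field beside the spacers can contribute too. The fact that it follows the lane position, whichever sample is there, tells you it comes from the run.

There's no need to redo anything. You have a crisp, cAMP-dependent complex, a negative scrambled control and consistent signal across the lanes, and a millimetre of curvature won't affect anyone's call about binding.

If you'd like a straighter row on a future gel, the easiest fix is to keep samples out of the two outer lanes and fill those with the same volume of binding buffer and loading mix. Running at 70 to 80 V for about an hour, or using chilled buffer with the outer tank well filled, also helps.

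For this figure, you could head off questions with a line in the legend: "The outer lanes run slightly more slowly because the edges of the gel are cooler."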